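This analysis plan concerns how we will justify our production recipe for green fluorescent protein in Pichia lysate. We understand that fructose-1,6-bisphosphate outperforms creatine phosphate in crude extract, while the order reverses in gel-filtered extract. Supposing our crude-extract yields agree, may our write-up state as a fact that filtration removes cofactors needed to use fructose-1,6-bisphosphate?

We will present cofactor loss only as a possibility. Fructose-1,6-bisphosphate gives roughly double the yield in crude lysate, but the crude and filtered rankings are not directly comparable, so reporter, readout or batch could explain the reversal. Even if filtration is responsible, creatine phosphate might simply perform worse in crude lysate, perhaps through a shifted magnesium optimum. Our crude-extract yields cannot separate these explanations.

We will therefore justify the recipe by yield and simplicity, leave the cause open, and specify crude lysate with fructose-1,6-bisphosphate and no NAD, which lowers yield there.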